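Some green neurons in a Pitx3-eGFP mouse midbrain have almost no dopamine machinery, although the reporter is used to sort dopamine neurons. Pool everything green, I read, and their transcripts get attributed to dopamine cells. What I take from this is that whatever else a marker collects lends its properties to the intended population.

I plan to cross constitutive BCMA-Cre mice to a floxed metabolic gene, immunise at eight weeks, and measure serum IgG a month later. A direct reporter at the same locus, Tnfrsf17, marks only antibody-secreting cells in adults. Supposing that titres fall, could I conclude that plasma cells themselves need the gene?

I am letting one marker decide which cells get altered, including at ages its validation never covered. Any other cells expressing it would contribute to my phenotype. BCMA is my Pitx3, and serum IgG is my pooled sample: a defect in helper T cells or stroma would be blamed on plasma cells. Unlike a sort, though, a deletion can't be cleaned up with another gate.

So I couldn't conclude that. Tnfrsf17 is briefly transcribed in 4- to 8-cell embryos, which probably explains why this Cre labels the whole body. The adult reporter cannot show that history. My allele may recombine less readily, but I must treat it as potentially deleted everywhere. I'll check any candidate driver at each stage from oocyte to early post-implantation, then try CreERT2 induced in adults, validating it in blood and non-lymphoid tissue alongside uninduced controls.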